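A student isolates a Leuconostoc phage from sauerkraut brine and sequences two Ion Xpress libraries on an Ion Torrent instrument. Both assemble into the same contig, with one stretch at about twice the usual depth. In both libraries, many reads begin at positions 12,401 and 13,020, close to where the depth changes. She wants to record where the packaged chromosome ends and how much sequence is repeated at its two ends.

**Question 1. How should she locate candidate ends?**

She should confirm that reads bridge the contig ends, since terminal repeats usually collapse into an arbitrarily cut circle. At each base, she divides mean coverage in the next 100 bp by that in the previous 100 bp. She looks for a local maximum above 1.8 followed by a minimum below 1/1.8, requiring one window at each to exceed 1.8 times the genome mean. She then counts read edges and takes the strongest peak near each boundary.

**Question 2. If her two positions pass, can she report a repeat of exactly 620 bp?**

No. The peaks show where library fragments end. If terminal DNA is lost or underrepresented, the peak and the coverage step move inward together, and a second library made the same way can repeat the shift. With this preparation, a sharp peak can lie about 75 bp inside one terminus even when the other is exact.

She should write, "Both positions are approximate, either end could lie roughly 75 bp further out, and 620 bp is a likely minimum." Peak width and replicate agreement supply no error margin. The evidence for the 75 bp figure is thin and the cause is unknown, so it is neither a bound nor a correction. A close relative's verified termini could flag a shortfall.

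**Question 3. How can she establish the true ends?**

She needs run-off Sanger sequencing of both. For each, she designs an outward-facing primer inside the repeat, 150–250 bp from the candidate, and sequences virion DNA directly, reading well past the prediction. Where one repeat copy ends and the other continues, the signal roughly halves and an extra, untemplated A appears. The base before that A is the terminus. She then recalculates the repeat length as the right coordinate minus the left coordinate plus one.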